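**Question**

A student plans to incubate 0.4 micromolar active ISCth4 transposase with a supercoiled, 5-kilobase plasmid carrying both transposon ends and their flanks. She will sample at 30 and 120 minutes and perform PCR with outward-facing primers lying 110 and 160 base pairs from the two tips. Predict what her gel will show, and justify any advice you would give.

**Model answer**

The plan assumes that an active enzyme will accept its substrate as supplied. However, each step of a pathway can have its own preference for DNA topology, and an unsuitable form can make working protein appear inactive. Here the step is end joining and the form is supercoiled, so she will probably see no junction band at either time, and may wrongly blame the protein.

Although ISCth4 integrates best into supercoiled targets, it gives detectable Figure-eight junctions only on linearized donor. This is an observation from one construct, and its mechanism is unproven. She should cut once in the backbone before adding enzyme, leaving ends and flanks whole, and run equal supercoiled donor and a no-protein tube for comparison. The precut donor should give a product of 276–278 base pairs, comprising 110 plus 160 and a spacer of 6–8.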